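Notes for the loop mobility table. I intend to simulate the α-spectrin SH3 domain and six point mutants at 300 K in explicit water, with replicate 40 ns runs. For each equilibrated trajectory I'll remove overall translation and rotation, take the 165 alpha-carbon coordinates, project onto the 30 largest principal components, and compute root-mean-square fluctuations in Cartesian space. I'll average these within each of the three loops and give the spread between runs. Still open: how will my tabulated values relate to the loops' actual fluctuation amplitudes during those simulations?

The difference between your values and the full trajectory's is the motion in the discarded components. Each residue's mean-square fluctuation is a sum of non-negative contributions from the components, so truncation can only lower it. Keeping 30 of 165 sounds severe, but they are ranked by variance, and in a small folded domain they would typically hold roughly 80 to 90% of it. Mobile loops dominate the leading components and should retain more than average. Taking the square root shrinks the loss further: retaining 90% of the variance preserves 95% of the amplitude. To lose even a fifth of the amplitude, you would have to discard 36% of a loop's variance, which is unlikely here.

I would not assume that this bias cancels exactly between variants. A stiffer loop has proportionally more small, local motion and will lose a little more than a floppy one, slightly exaggerating their ratio. The spread between runs will not reveal that, because every replicate is filtered. However, the mismatch should be only a few percent, enough to reorder near ties but not substantial differences, and probably smaller than the variation between 40 ns runs.

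Your table should therefore give close, slightly low estimates of the loops' actual alpha-carbon fluctuations in those simulations, roughly 2 to 10% low, with the most mobile loops reproduced best. Meaningful differences among loops and mutants should be preserved. Go ahead, label the values as calculated from 30 components after fitting, and state the fraction of variance retained.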